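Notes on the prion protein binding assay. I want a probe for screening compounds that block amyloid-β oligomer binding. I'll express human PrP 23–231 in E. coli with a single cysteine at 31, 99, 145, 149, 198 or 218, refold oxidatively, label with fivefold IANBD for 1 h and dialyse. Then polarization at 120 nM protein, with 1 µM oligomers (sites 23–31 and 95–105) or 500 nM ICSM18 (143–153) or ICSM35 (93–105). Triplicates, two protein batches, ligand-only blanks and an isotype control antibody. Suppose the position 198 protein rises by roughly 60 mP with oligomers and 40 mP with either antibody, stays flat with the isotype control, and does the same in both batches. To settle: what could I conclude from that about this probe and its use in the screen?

Polarization reports how much the dye rotates during its fluorescence lifetime, so the label need not sit at the binding site. A large partner can slow the protein's tumbling or restrict local motion, making a response at 198 to all three ligands reasonable. The flat isotype control argues against a nonspecific effect of added protein, and the blanks address ligand background.

I would consider whether the extra cysteine or dye has changed the protein, particularly by scrambling the native 179–214 disulfide. To undermine the probe, that would have to substantially alter oligomer binding. Position 198 lies outside all the mapped sites, the oligomer sites are in the flexible N-terminal region, and both antibodies still bind in both batches. A subtle change in stability or affinity remains possible, but a disabling one is unlikely. Competition with unlabelled PrP would show how closely the two match.

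The other issue is that the signal doesn't identify what has bound. ICSM35 could displace oligomers completely and still leave about 40 mP of the 60 mP rise, so it would make a poor positive control for inhibition. Small molecules add too little mass to do the same, unless they aggregate or interfere with the dye.

You could conclude that the 198 conjugate is a reproducible reporter of ligand binding and a reasonable probe to take into the screen. The shifts would not show that 198 is a contact site, establish a conformational change, or rank affinities. Titrate the oligomers to a subsaturating concentration, use excess unlabelled PrP as the inhibition control, and check that the window gives an acceptable Z′ in your plates. Blockers should return polarization towards the free-probe value. Check hits for changes in total fluorescence and effects on probe alone, then confirm them with unlabelled PrP in an independent assay.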